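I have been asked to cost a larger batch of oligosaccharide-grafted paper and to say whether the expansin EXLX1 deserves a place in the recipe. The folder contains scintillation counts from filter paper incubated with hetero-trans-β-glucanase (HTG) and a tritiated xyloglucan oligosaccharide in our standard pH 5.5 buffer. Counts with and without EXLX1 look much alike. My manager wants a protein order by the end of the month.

These counts arise when HTG reaches a cellulose chain, cuts it and attaches it to the labelled acceptor. Expansin is thought to make chains easier to reach, but its benefit depends on pH. With this pair I should expect almost none at HTG's optimum of 5.5, most around 4.5 and some at 6–6.8. So the folder covers just the condition where EXLX1 is likely to look useless. I need a pH series before ordering.

1. I'll run pH 4.5, 5.5, 6.0 and 6.8, with and without expansin, in triplicate, on both untreated and 6 M NaOH-pretreated paper. Storage buffers shift pH, so I'll measure it in enlarged mock mixtures.
2. A pilot extending to 24 hours will give me an enzyme dose and duration that keep incorporation linear at all four values.
3. Each 20 mg of paper gets 20 µL containing 0.4 µg expansin or matched buffer. Next comes 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA), followed by incubation at 22°C.
4. After stopping with formic acid, I'll wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using alkali-resistant vessels and a face shield. Then I'll rinse overnight in running water, dry and count.
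5. I'll subtract inactivated-enzyme blanks and calculate the ratio and difference of rates at each pH.
6. Where there is a gain, it should grow across 0, 0.4 and 0.8 µg expansin, survive 16.7 mg/mL BSA and disappear with soluble xyloglucan as donor. Expansin alone should make nothing.

The costing must use absolute rates, because a large ratio over a weak baseline could still mean less product than HTG alone makes at 5.5. The expected pattern rests on limited work with unpurified proteins, so I'll base the order on our own series.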